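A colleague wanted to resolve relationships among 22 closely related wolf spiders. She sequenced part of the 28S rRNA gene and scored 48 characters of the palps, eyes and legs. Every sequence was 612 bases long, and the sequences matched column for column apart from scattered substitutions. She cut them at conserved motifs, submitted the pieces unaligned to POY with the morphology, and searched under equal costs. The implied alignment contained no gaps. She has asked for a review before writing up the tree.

Most people would first cut the gene at conserved motifs and search the pieces with morphology, just as she did, and here that is sound.

That approach causes trouble when rRNA varies in length. Gaps can then be placed in many ways, and because POY chooses the alignment along with the tree, it can pick placements that suit morphology and conceal molecular disagreement. Such data call for fixing the sites established by secondary structure, optimizing only the ambiguous regions, and separating non-homologous helices.

Her sequences, however, are all 612 bases long and line up without gaps, both before and after the search. No nucleotide has moved to accommodate the anatomy. Folding the sequences would return the columns she already has, so she should finish in the ordinary way.

1. Keep the present fragments and equal costs, with morphology at a weight of one.

2. Search from many random starting trees with branch swapping, until independent runs repeatedly reach the same shortest length.

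3. Take the strict consensus of the shortest trees.

4. Analyze the gene alone and the morphology alone, and describe where they disagree. To summarize the conflict, calculate (combined length − sum of separate partition lengths) / combined length.

5. Report Bremer support, which is the length of the shortest tree lacking a clade minus the length of the shortest tree overall.

6. If jackknife values are also wanted, resample the columns of the gap-free matrix. Resampling under direct optimization draws whole fragments, so those values would not be comparable with conventional ones.

Morphology may still decide some branches where the gene has few informative substitutions. That is a normal consequence of combining evidence, and the separate analyses will show where it happens. Her treatment of the sequences needs no revision.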